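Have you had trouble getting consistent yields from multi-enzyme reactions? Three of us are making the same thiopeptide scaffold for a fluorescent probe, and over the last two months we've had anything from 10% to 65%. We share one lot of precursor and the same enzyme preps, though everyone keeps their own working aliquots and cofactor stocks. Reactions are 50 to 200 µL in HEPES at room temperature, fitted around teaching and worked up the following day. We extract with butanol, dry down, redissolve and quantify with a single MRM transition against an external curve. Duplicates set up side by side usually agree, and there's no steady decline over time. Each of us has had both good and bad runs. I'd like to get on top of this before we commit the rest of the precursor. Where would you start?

I'd start with the measurement, because an external curve doesn't correct for extraction losses, ion suppression or daily MS drift. I have no bench experience of my own, but agreeing duplicates and scatter across all three people suggest something that changes by session.

Reinject retained good and bad samples together, neat and diluted tenfold, with a fresh curve. Convergence when neat suggests drift, while convergence only on dilution suggests suppression. If the gap persists, check these next:

- Recovery may vary because thiopeptides stick and redissolve poorly. Spike product into blank reactions before and after extraction, fix the butanol ratio, and redissolve in DMSO before diluting.
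- Overnight at room temperature is a variable incubation. Use one volume, a 25 °C incubator and a fixed time, such as 18 hours, freezing reactions if teaching delays workup.
- If you add enzymes in stages, fix the order and intervals. Dehydration and ring closure may compete, so timing can shift product to over- or underdehydrated macrocycles that your MRM misses. Check bad runs 18.01 Da either side of the product, and if those peaks are substantial, try adding all enzymes together.
- Working stocks may vary with age and thawing. Compare them with fresh enzyme aliquots and cofactors, then share single-use aliquots. Full-scan LC-MS will reveal intermediates that your MRM misses, identifying the weak step.

From now on, add a related thiopeptide as an internal standard before extraction, and include a second transition. Commit the remaining precursor in portions once small reactions on three separate days agree.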